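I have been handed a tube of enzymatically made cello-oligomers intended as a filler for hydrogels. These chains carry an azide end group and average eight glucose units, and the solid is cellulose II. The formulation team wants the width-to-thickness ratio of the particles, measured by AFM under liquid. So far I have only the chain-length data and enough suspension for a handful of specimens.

My first decision is the support, because it can change the width I report. The related p-nitrophenyl hexamers look like rigid sheets on hydrophilic mica, but like soft, badly tracked discs on graphite. Their heights are similar either way, so I cannot use a believable thickness to vouch for a ratio.

Mica is therefore my starting choice. The evidence is thin and concerns different chains, though, so I will first put this one batch on both supports. For each, I will dry 60 µL at 4 mg/mL on 1 cm² for 16 hours, rinse with water, and rehydrate in 50 mM sodium acetate, pH 5.0. Skipping the drying would be a separate, untested preparation.

With gentle tapping, I will look for matching trace and retrace and for outlines that persist on a second scan. Those checks will decide the support, with phase as supporting evidence only. Upright chains should give about 0.5 nm × 8 = 4 nm, plus a little for the end group. I will divide width by height for isolated sheets only, and tell the team that the ratio describes supported, dried and rehydrated particles.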